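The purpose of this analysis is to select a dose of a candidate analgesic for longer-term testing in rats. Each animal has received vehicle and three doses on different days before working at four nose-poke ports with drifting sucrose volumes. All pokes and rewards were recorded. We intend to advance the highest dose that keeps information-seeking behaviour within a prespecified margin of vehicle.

A dose could pass falsely if it reduces both exploration and perseveration. Controlling only for the last poke makes older habits look like avoidance of uncertain ports, so weakening those habits can offset a true deficit.

We will therefore maintain a history trace for every port, reset to zero each session and updated after each poke: H_i ← H_i + α(1[i chosen] − H_i). The next poke has probability proportional to exp[β(μ_i + φU_i + ρH_i)]. A Kalman filter supplies expected volume μ, and U is the number of different ports tried since port i, with unvisited ports scored 3.

Every dose will receive hierarchical shifts on habit weight ρ and logit update rate α, as well as β and φ. A dose qualifies only if the interval for its φ shift lies within the margin.

Masking is not established for this preparation, and the count is a working choice. We will check recovery under habit-only shifts, cross-validate both repetition terms with both count and Kalman bonuses, and report whether the selected dose changes, restating the margin in each bonus's units.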